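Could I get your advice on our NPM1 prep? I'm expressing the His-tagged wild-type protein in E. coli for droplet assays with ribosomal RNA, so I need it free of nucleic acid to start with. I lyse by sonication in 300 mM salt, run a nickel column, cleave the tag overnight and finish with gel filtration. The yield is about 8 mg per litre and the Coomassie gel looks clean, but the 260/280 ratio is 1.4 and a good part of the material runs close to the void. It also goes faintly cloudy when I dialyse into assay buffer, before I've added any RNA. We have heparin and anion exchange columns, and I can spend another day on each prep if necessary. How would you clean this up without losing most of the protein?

I'd strip the nucleic acid with high salt on the nickel column, then add a heparin step. Bound host RNA probably explains the ratio, the void material and the cloudiness.

1. Lyse in 20 mM Tris pH 8, 150 mM NaCl and 2 mM magnesium chloride with about 25 U/mL Benzonase for 30 minutes, then add NaCl to 1 M before clarifying. Avoid RNase A, as carryover would destroy your rRNA.
2. Wash the nickel resin with 20 column volumes of 1 to 1.5 M NaCl and 20 mM imidazole, then elute and cleave as usual.
3. Dilute to about 100 mM NaCl just before loading onto heparin, and elute with a gradient to 1 M. Keep the flow-through. If binding is poor, use anion exchange, where acidic NPM1 generally elutes before RNA.
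4. Run gel filtration in 500 mM NaCl with 1 mM DTT, pooling fractions with a 260/280 near 0.6.

NPM1 is an extended pentamer of about 165 kDa and elutes early even when clean, so judge those fractions by their ratio before discarding them. Your yield may seem to fall because RNA inflates A280.

If the ratio stays high, wash with 6 M urea on nickel and refold by dialysis. If clean protein still clouds, keep the stock in 300 mM salt and dilute to 150 mM just before use.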